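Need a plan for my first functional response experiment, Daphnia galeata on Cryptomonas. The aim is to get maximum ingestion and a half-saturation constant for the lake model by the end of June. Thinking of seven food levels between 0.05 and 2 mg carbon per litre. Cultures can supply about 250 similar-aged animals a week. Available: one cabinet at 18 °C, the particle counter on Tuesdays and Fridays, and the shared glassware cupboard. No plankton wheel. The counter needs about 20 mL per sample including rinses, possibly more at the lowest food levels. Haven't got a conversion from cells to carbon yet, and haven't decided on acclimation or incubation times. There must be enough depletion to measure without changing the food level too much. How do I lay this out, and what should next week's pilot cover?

Run all seven levels on each counter day, repeating on three or four dates. Use 0.05, 0.1, 0.2, 0.35, 0.6, 1 and 2 mg C/L, each with three grazed bottles, two animal-free controls and initial samples.

Reserve 35 identical bottles from the shared cupboard, fill them equally on every date, and record water depth and internal diameter. Daphnia tend to swim more slowly and clear less in deeper, narrower water, even at equal volume, so mixed shapes could distort your curve.

Start with 100 mL bottles for four hours in darkness, gently inverting every 30 minutes. Try three animals per bottle at the lowest four levels, then five, eight and twelve. That takes 111 animals per run, so two runs fit your weekly supply. Acclimate them for an hour at their test concentration, then transfer to fresh suspension. Aim for 15 to 25% depletion.

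The pilot should cover these points:

- On Tuesday, check blanks, precision and sample volume at 0.05 mg C/L. You want repeat counts within about 3%.
- On Friday, test low, middle and high food for three and six hours in separate bottles from your reserved set, with controls. Lengthen incubations wherever depletion is too small.
- Collect known cell numbers on precombusted glass fibre filters for carbon analysis. Meanwhile, use measured cell volume and roughly 0.2 pg C per cubic micrometre.

Calculate control-corrected ingestion and fit a type II curve against mean bottle concentration by nonlinear regression, checking for differences between dates. Add a higher level if there is no plateau. Measure body lengths too, since your model will probably need rates per unit biomass.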